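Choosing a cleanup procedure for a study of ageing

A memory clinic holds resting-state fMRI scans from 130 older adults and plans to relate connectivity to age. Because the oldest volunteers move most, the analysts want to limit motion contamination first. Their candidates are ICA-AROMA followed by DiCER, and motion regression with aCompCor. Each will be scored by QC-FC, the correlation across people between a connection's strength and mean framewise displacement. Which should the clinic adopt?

The customary approach scores each pipeline once, which treats a random outcome as fixed. ICA starts randomly, so each run removes different components, and DiCER amplifies the differences by building regressors from what remains. A cohort this large does not average them away. Mean QC-FC can shift by about 0.1 and change sign. A fixed seed only preserves one arbitrary outcome.

Instead, run everything from the ICA onward about ten times, keeping inputs and settings constant. Record distinct seeds and confirm that the decompositions differ. Re-estimate tissue signals, DiCER regressors and connectivity each time, without pooling matrices. For each repetition, calculate the signed mean and median absolute QC-FC over connections, then report each summary's mean, minimum and maximum.

With K repetitions and standard deviation s, add runs until s/√K is small beside the gap between pipelines. The deterministic aCompCor pipeline needs one run. If its score lies within the other's range, state that the ranking depends on the run. Evidence on the spread is limited, so rely on your own measurement, and repeat the age analysis for every run too.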